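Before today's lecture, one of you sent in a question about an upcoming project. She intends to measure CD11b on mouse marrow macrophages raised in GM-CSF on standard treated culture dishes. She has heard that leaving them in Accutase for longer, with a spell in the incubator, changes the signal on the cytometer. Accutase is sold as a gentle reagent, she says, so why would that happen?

She has heard correctly. Give these cells 5 minutes at room temperature and another 10 at 37°C, and CD11b intensity shifts somewhat relative to an enzyme-free harvest on ice. The cause is that warmer, longer incubation taken together. Notice that two things changed, so you cannot single out either heat or time.

What happens to the molecule? Perhaps the enzyme cuts CD11b or the epitope your antibody recognizes. Perhaps living cells internalize or redistribute it as they detach in the warmth. Either is possible, and neither is established.

Fortunately, you can act without settling that. Ten minutes of Accutase wholly at room temperature, followed by gentle scraping, leaves CD11b comparable to an EDTA harvest. It doesn't make everything agree, as F4/80 still differs moderately. So take a parallel dish, give it EDTA for 15 minutes on ice, scrape, and compare each marker in matched live-cell gates. A gap larger than your replicate variation tells you that harvesting matters, though not which number is true.

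For her project, she should digest for 10 minutes on the bench, scrape, and confirm against EDTA.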